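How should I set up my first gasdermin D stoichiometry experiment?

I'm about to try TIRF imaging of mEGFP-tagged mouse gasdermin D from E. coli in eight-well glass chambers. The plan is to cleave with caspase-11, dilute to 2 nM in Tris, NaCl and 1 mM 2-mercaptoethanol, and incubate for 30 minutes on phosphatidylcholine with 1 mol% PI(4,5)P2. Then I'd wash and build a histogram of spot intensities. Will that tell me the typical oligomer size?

Each spot in your images will be protein that attached to the bilayer and stayed through the wash. Anything that fails to stay never enters your histogram, so intensities alone won't warn you that signal is missing.

That matters because, under your conditions, 1 mM 2-mercaptoethanol lowers spot density. Switching to DTT or TCEP won't help, as they lower it too. Results do differ between labs, which is why the steps below include a test of your own material.

1. Remove the reductant from your dilution and incubation buffers. This is the change that counts most. You needn't repurify if your full-length stock was made in 1 mM DTT, since such protein binds after cleavage and dilution.
2. Cleave one batch, bring it to 2 nM and divide it in two. Add 1 mM 2-mercaptoethanol to one portion, confirm that the pH matches, and leave both for 30 minutes.
3. Apply them to wells with the same lipid mixture. Give a third well uncleaved protein for background, then incubate, wash and image all three identically.
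4. Divide each spot count by the area imaged, and correct for any difference in dilution. Compare these densities first.
5. Now compare brightness, and estimate size against a single-mEGFP standard. Don't skip this because the counts agree. The C39A/C57A mutant, for instance, gives normal density on preformed bilayers but mostly makes dimers and trimers.

The reason for the loss is still open. Reductants might interfere with fleeting thiol contacts during assembly, or they might break disulfides produced by air oxidation. An acylation assay won't choose the buffer for you, as protein purified in DTT still tests positive.

Collect your real data without 2-mercaptoethanol, unless the treated well is far above background and its spots are at least as dense and as bright as those in the untreated well.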